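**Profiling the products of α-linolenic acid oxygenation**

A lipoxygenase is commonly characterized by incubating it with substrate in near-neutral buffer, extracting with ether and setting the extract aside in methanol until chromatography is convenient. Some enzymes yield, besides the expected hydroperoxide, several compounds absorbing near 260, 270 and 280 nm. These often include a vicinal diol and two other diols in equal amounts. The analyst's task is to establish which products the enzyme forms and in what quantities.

This pattern suggests an allylic epoxide, which should be presumed present in the extract. Leukotriene A4, which hydrolyzes within seconds, is a poor guide to its lifetime: some 15,16-epoxytriene apparently withstands 30 minutes of incubation and subsequent extraction. Storage in methanol then becomes an unintended trapping reaction, slowly yielding two 9-methoxy-16-hydroxy diastereomers in equal amounts.

Minimize acid, remove water and concentrate without warming. Analyze promptly, or hold the extract in dry acetonitrile at −80°C under argon, protected from light. Retain one portion in methanol, where a growing pair of peaks absent from the aprotic portion reveals surviving epoxide.

Because adducts and diols share a chromophore, identification requires GC/MS. Their silylated methyl esters have masses of 410 and 468, respectively. For extracts already stored in methanol, estimate epoxide formation as adducts plus hydrolysis diols, bearing in mind that double dioxygenation also supplies 9,16-diols.

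This guidance rests on indirect evidence from one enzyme system, and other epoxides may hydrolyze completely. Verify aprotic storage, an untested precaution, against fresh material.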